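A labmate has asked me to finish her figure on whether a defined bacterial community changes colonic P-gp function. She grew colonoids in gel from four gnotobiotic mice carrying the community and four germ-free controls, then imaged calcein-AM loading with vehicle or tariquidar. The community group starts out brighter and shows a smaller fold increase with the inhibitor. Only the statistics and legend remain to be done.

These look like two signs of weaker pumping, but could one other cause produce both? If h, p and d describe hydrolysis, pumping and passive escape, brightness follows h/(h + p + d), and the tariquidar fold increase is 1 + p/(h + d). Raising h reproduces her whole pattern. Bacteria can induce carboxylesterases far more than they induce P-gp, so pumping might actually have risen. Her colonoids probably also export into their own closed lumens. I cannot call the direction.

The legend will describe the fluorescence and say that it leaves cleavage and efflux unresolved.

My esterase idea is only a hypothesis, so I'll check culture expression and initial lysate hydrolysis per unit protein. To answer her question, I'll seed inserts separately for every mouse, confirm polarity and tight barriers, and run rhodamine 123 both ways with and without tariquidar. That dye is already fluorescent. Permeability is linear transport rate/(area × initial donor concentration). I'll divide secretory by absorptive permeability, then compare how much of that ratio tariquidar removes in each group.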